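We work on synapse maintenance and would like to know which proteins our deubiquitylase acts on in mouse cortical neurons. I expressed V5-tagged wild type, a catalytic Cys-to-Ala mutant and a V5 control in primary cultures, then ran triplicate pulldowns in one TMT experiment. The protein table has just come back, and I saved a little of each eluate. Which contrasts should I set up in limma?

Set up wild type minus control and mutant minus control, and take the union of their hits. A log2 fold change of at least 1 with an adjusted P value below 0.05 is a reasonable start.

It is tempting to select on mutant minus wild type, expecting an enzyme that cannot cut to cling to its targets. Some do. Others may fill up with free ubiquitin and lose targets that the active enzyme binds perfectly well.

Use that third contrast only to describe your hits. For each, subtract the bait's own log2(mutant/wild type) from the protein's. Positive values suggest trapping, and values around zero leave the question open. Negative values suggest that binding needs an intact or empty active site, so keep these proteins even if their mutant channels sit at background.

Support for the ubiquitin explanation is slim, so check your saved eluates by blotting. If the mutant alone carries abundant ubiquitin at 8–17 kDa, start with the negative group. Confirm binding by endogenous immunoprecipitation, then test deubiquitylation with recombinant enzyme.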